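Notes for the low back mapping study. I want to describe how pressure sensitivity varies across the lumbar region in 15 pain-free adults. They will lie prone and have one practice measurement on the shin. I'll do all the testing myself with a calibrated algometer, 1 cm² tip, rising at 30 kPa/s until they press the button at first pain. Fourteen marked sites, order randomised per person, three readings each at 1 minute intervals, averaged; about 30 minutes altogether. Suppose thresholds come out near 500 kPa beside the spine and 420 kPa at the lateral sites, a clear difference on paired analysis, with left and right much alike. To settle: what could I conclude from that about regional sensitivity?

Let's go through what touches the back. The pen marks do essentially nothing, and lying prone is common to every site. The tip, besides delivering pressure, compresses whatever lies beneath it: thick erector spinae near the midline, and thinner muscle with different fat cover further out. That could explain a regional difference, but it is part of what pressure sensitivity means. We would only be misled if we claimed to have measured the nerve endings alone.

Each press also leaves the tissue slightly changed, so 42 presses could sensitise or habituate someone. To create our 80 kPa gap, that drift would have to fall mainly on one group of sites. We stop at first pain, allow a minute for recovery and randomise the order, so it should mostly add scatter. The same goes for any learning left after the shin practice.

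Then we have the hand and the button. At 30 kPa/s, a reaction time of roughly 0.3 seconds adds about 9 kPa everywhere. Producing the gap would take nearly three seconds of extra delay beside the spine, which is implausible. The tip could tilt on the curved flank, but holding it perpendicular should keep that error small.

We can conclude that, in these pain-free adults lying prone, the lateral lumbar sites are more sensitive to blunt pressure than the paraspinal sites, with thresholds about 80 kPa, or 16%, lower and no evident side difference. That is a sound regional description, though it does not tell us which tissue is responsible or whether people with back pain share the pattern.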